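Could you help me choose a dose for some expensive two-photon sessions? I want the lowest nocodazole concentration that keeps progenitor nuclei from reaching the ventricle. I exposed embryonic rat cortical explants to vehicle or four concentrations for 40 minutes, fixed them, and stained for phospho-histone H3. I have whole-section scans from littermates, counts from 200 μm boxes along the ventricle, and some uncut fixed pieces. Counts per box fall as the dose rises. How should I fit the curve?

Before fitting anything, find out how much each dose stretched the tissue. Microtubules keep progenitors tall and narrow, so removing them thins the wall and spreads the cells sideways. A surface that becomes 1.2–1.3 times longer puts about a fifth fewer mitoses in your box even if none are missing. Your present curve could lead you to pick a dose for its effect on cell shape.

1. Return to the whole-section scans, because fixed boxes conceal lengthening. At matched section levels, trace the ventricular surface between the same anatomical landmarks, following every bend.

2. For each concentration separately, calculate s = treated length / littermate vehicle length. Labs have had mixed results on this spreading, so check it in your rat tissue instead of borrowing a mouse value.

3. Convert each explant's count to corrected density = s × 100 × count / traced length in μm, using the length along which you counted. This is the step that matters most. Counting every apical mitosis between the landmarks does the same job.

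4. Verify the shape change by measuring wall thickness and viewing ZO-1 staining en face in your uncut pieces. If mean endfoot area has grown by about s², the tissue has also spread across the section plane. For sections of fixed thickness, use s² as the multiplier. An apparent loss may then become a gain.

5. Plot raw density, s and corrected density against dose. Carry the uncertainty in s through, for example by resampling embryos and recalculating both lengths and densities.

6. Fit a curve only if a convincing trend survives. If it vanishes, these counts cannot select your dose.

7. Test candidate doses in a short live-tracking pilot. Nocodazole can hold cells in mitosis while also preventing new arrivals, so even a flat corrected curve does not show that migration is intact.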